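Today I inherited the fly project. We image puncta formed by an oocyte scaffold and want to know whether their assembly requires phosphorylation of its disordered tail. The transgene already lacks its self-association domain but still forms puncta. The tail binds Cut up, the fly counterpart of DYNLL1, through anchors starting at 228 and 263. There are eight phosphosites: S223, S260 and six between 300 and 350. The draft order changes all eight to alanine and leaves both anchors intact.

Intact anchors do not reassure me. This light chain holds about eight residues, mostly upstream of the anchor, so S223 at five before and S260 at three before are both possible contacts. Two mild binding defects could add up, and without self-association the scaffold may have nothing to fall back on. I could lose puncta and wrongly credit phosphate.

I will protect 223–232 and 258–267, which allows two downstream residues each, and change only the six distant sites in the main transgene. Three more lines will carry S223A alone, S260A alone and both. I must build the S260A line from the parent so that S223A does not ride along.

All will lack self-association, as will my parent and anchor-disabled controls. I will score puncta and quantify co-immunoprecipitation, since a reduced but visible band can accompany complete functional failure.

My boundaries are borrowed from other complexes, so I will also compare binding of unphosphorylated wild-type and mutant fragments. If the six-site mutant forms puncta, I can call those six dispensable for assembly. That result would leave S223 and S260 untested.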